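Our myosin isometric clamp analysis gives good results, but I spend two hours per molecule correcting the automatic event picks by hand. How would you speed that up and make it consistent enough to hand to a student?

I'd turn your recurring corrections into rules, then review only the doubtful events.

1. Tally your edits on five corrected molecules as splits, merges, false picks, misses or shifted edges.
2. Automate the commonest first. Usually that means separate entry and exit thresholds from each recording's covariance histogram. Under feedback, brief covariance spikes can still split attachments. If yours do, bridge gaps under two covariance windows when motor-bead force doesn't return to baseline, and only then apply a minimum duration and measure forces.
3. Flag bridged gaps (especially near zero load, where force can't decide), borderline covariance and unsettled force in a viewer with single-key accept, reject, merge and split. Log every edit, and include a random 5% of unflagged events.
4. Test on other corrected molecules, freezing the settings once fitted parameters match yours within uncertainty.

Give the student a page of example calls, and have them score two of your old molecules blind before starting.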